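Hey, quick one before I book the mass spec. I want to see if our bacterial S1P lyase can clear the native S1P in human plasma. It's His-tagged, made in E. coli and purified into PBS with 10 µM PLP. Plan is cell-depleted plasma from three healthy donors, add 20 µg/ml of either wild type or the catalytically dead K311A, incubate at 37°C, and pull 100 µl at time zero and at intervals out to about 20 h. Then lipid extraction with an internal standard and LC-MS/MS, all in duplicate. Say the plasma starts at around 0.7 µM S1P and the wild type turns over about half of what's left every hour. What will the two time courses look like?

Losing half every hour gives an exponential decay with a rate constant of about 0.7 per hour. What could blur the comparison is S1P changing on its own over 20 h at 37°C. But the main sources, red cells and platelets, have been removed, and its rapid clearance in the body depends on cells and tissues. In cell-depleted plasma, S1P bound to HDL and albumin is fairly stable, and any slow drift would be shared by both arms and small beside a one-hour half-life. Any effect of that binding on enzyme access is already included in your assumed rate.

So K311A should stay roughly flat near 0.7 µM, while wild type falls to about 0.35 µM at 1 h, 0.18 at 2 h, 0.04 at 4 h and 0.01 at 6 h. That is a straight line on a semilog plot until it reaches your quantification limit, with most of the action in the first four hours and essentially nothing left at 20 h.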